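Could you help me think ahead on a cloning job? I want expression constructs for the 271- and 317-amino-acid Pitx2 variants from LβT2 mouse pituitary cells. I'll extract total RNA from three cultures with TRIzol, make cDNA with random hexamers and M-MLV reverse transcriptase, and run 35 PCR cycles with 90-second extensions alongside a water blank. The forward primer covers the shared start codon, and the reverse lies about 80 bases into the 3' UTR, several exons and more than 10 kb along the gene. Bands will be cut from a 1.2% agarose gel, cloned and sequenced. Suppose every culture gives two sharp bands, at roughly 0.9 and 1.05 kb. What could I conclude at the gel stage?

You could conclude that the cells very probably express both Pitx2 messages, and that you have the right two bands to clone. The smaller should encode the 271-amino-acid variant and the larger the 317-amino-acid variant, with sequencing to confirm their identities.

The sizes fit well. Including the stop codon, the coding sequences are 816 and 954 bases long. Adding about 80 bases of 3' UTR gives roughly 0.90 and 1.03 kb. The 138-base difference corresponds to the extra 46 amino acids and will resolve on a 1.2% gel. Seeing the same pair in all three cultures, with a clean water blank, makes a sporadic artefact or reagent contamination unlikely.

TRIzol preparations often carry some genomic DNA, so could that supply one of the bands? For that to happen, the primers would have to lie about 1 kb apart in the genome. Yours are more than 10 kb apart, far beyond what a 90-second extension ordinarily copies, and any such product would run nowhere near these bands. Products of the predicted spliced lengths point to cDNA, so carryover does not change the reading.

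Band brightness after 35 cycles is only a loose guide to transcript abundance, but you need just enough of each to clone. Run the gel far enough to cut the bands separately, and sequence a few clones of each across the whole insert, keeping one per variant with the expected junctions and an error-free reading frame.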